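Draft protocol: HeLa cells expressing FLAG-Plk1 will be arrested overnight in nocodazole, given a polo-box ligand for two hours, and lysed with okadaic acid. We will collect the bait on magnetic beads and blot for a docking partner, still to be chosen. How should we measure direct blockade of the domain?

Comments: You will credit everything the drug removes to one action, although it has time to disturb connected processes. Whatever else feeds the readout gets counted too. For unknown reasons, the receptor blocker fucoidan can boost macrophages' background particle uptake, masking its own blockade.

Here the error would be an exaggeration, because partners need a priming phosphate to dock. Those primed by Cdk1, such as BubR1, can lose a third to over half of their recovery without competition, despite nocodazole and okadaic acid, probably because inhibiting Plk1 lowers Cdk1 activity. Results differ among labs, so check yours.

1. Blot for PBIP1/CENP-U, which Plk1 primes itself. Divide its slow, phosphorylated band by precipitated bait, then compare with vehicle.
2. Inspect that band in the input. If it fades, shorten treatment or lower the dose.
3. Mutate a compound-contacting residue, and confirm in vitro that the mutant binds phosphopeptide but resists inhibition.
4. Repeat with this bait, counting any loss from it as indirect or off-target.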